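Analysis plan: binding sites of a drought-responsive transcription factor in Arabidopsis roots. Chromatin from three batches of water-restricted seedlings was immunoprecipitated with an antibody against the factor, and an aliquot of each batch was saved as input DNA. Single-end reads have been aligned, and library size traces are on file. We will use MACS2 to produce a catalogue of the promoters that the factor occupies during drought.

Each ChIP will be called twice at `-q 0.05`, once with its input and once without `-c`. Both runs will share one genome size, one blacklist, and `--nomodel --extsize` set to the measured insert length.

The second run is needed because supplying input changes where MACS2 estimates local background. Wherever a thin or patchy input understates the ChIP's background, noise can pass as binding, sometimes multiplying the calls severalfold. Evidence for this comes from limited work in liver, so our own comparison will decide the matter for roots.

We will separate shared peaks from those unique to each run. Within each group, we will compare summit coverage with flanking ChIP coverage, and motif frequency with that of matched random regions. Reruns at `-q 0.01` will expose borderline calls.

Input will be retained if it chiefly removes artifacts or contributes convincing peaks. If it chiefly contributes flat, motif-poor ones, we will adopt the no-control calls, minus sites with obvious input pileups. We will confirm known targets before annotation and report every run's count.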